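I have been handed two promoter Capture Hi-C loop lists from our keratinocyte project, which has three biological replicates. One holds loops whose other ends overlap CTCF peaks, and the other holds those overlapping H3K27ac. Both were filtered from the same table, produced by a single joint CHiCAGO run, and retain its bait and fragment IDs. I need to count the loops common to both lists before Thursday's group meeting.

I should simply join on bait and other-end ID. Exact matching misleads when replicates are called separately, because sparse sampling shifts peaks between fragments. Agreement then ranges from under a tenth to about half by caller, without ranking quality, and I would choose a coarse tolerance near 20 kb from nearest-call distances, checking its benefit because labs' results differ.

My lists come from one table, so a shared loop has identical IDs. A tolerance would only pair distinct entries. I will confirm that the pairs are unique and count the intersection.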